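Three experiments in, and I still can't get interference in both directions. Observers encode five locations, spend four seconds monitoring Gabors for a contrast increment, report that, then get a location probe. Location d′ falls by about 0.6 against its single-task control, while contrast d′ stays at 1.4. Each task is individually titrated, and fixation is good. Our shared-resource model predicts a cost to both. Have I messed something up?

Probably not in the execution. My bet is the trial structure: with monitoring nested inside the retention interval, observers can protect the Gabor task while memory absorbs the loss, even with both titrated. A shared resource only predicts costs to both if observers actually divide it.

Alternatively, the contrast report may disrupt memory, or detection may need little of the resource that holds locations.

I'd start both tasks together, show both probes together, and only then cue which one to answer. Keep displays and delays identical in the single-task controls. This can expose a hidden cost in tracking, but is less certain for contrast detection, so also run blocks with 80:20 and 20:80 payoffs. If both tasks suffer, or favouring memory raises location d′ and lowers contrast d′, your model is supported, though the competition could be at encoding. If the memory cost disappears at both payoffs, suspect the intervening report. If the asymmetry persists, put an equivalence bound on the contrast cost and revise the model, perhaps so that monitoring blocks spatial rehearsal.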